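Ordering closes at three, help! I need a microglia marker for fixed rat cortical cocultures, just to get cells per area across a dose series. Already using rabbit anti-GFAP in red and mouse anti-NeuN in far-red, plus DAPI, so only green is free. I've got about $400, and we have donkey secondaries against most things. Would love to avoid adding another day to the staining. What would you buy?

Buy goat anti-Iba1 and detect it with donkey anti-goat Alexa Fluor 488. Fujifilm Wako, Abcam and Novus all sell goat versions, so take one that's in stock, lists rat reactivity and fits your budget. It labels both ramified and round microglia, and it goes into your existing antibody mixes without adding any time.

Before ordering, check that your anti-goat really is in green, and that your anti-rabbit and anti-mouse secondaries are both donkey, since the anti-goat would bind any raised in goat. You also need to block without goat serum, so add donkey serum to the order if you have neither that nor IgG-free BSA.

For PFA-fixed cells, block for 30 to 60 minutes in 5% donkey serum with 0.1 to 0.2% Triton. Start Iba1 at 1:500 alongside your other primaries for your usual incubation, then use the secondary at 1:500 for an hour. If you have spare coverslips, try 1:250 and 1:1,000 too, and omit Iba1 from one to check background.

If the goat antibody doesn't work out by three, these are the alternatives:

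- Guinea pig or chicken anti-Iba1, such as those from Synaptic Systems, is just as good if you have the matching green secondary, and is the better choice if any of your secondaries are goat.
- Rabbit anti-Iba1 directly conjugated to a green dye works, but it must go on after the anti-rabbit secondary and a rabbit serum block, adding a few hours.
- Isolectin B4 conjugated to Alexa Fluor 488 is cheap and quick, at about 5 µg/mL for an hour in calcium-containing buffer. It's my last choice here because it can miss ramified cells, so a change in activation could look like a change in number.

Count DAPI nuclei inside Iba1-positive cell bodies rather than measuring green area, since cell size and brightness may shift with dose. Set the exposure so that the dim cells in your vehicle wells are clearly visible, and keep it fixed.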